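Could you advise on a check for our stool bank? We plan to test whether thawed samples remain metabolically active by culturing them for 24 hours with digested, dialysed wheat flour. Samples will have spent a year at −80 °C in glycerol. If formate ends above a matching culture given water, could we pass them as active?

Your test treats a whole difference as biological activity. Whenever something else contributes that the control lacks, activity is exaggerated. Drug disappearance assays have this weakness: non-metabolic loss varies between enzyme preparations, for unknown reasons, so a borrowed control can invent metabolism.

Your second contributor is the flour. Digests can retain acids after extensive dialysis, so even dead stool could finish above the water control and pass.

That excess alone doesn't establish production. Sample every vessel immediately after inoculation, controls included, and obtain fresh baselines for any new flour. Sample again at 5, 10, 16 and 24 hours, since active communities can also consume formate. Subtract each vessel's starting value, then the control's change, and judge activity from those changes over time.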